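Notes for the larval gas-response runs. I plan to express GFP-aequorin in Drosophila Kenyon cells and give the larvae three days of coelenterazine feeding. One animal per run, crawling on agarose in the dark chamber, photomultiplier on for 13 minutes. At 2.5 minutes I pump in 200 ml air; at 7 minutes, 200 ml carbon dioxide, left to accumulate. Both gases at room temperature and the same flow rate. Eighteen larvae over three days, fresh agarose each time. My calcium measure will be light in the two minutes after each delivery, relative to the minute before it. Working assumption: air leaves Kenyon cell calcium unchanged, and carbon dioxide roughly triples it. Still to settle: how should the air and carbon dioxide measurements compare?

We start with coelenterazine passing from food into the Kenyon cells, where it charges aequorin. Each charged molecule emits once and recharges slowly, so could we run out before the second delivery? At resting calcium, consumption is very slow, and air is assumed to add nothing. Most of the pool should still be available at seven minutes.

Next we let carbon dioxide accumulate, acidifying cells and displacing oxygen. Could that make light without calcium? Charged aequorin already holds the oxygen it needs as a bound peroxide, so low oxygen mainly impairs recharging, which matters little over two minutes. Moderate acidification tends to reduce its calcium sensitivity and dim GFP. To mimic the response we would need severalfold brightening, whereas the likely effect is modest and downward.

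Finally, we turn photons into a ratio. Escape through the body and collection by the detector should be similar before and after delivery, so those losses largely cancel. We need counts per second, since raw totals over two minutes against one would give two with no response. The remaining risk is reading that ratio as a calcium ratio. Aequorin output rises roughly as the second to third power of calcium in its working range, so a literal tripling of concentration could give around tenfold light or more. Background, the flatter response near resting calcium and averaging over a brief response all pull that down. These affect the size of the difference but leave its direction intact.

We should therefore see air near one and carbon dioxide clearly higher, reflecting a real calcium response. If the assumed tripling refers to our light-based measure, the comparison is about one against three. If it means free calcium itself, the light ratio will probably exceed three. Either way, we report it as the fold change in background-subtracted luminescence rate.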